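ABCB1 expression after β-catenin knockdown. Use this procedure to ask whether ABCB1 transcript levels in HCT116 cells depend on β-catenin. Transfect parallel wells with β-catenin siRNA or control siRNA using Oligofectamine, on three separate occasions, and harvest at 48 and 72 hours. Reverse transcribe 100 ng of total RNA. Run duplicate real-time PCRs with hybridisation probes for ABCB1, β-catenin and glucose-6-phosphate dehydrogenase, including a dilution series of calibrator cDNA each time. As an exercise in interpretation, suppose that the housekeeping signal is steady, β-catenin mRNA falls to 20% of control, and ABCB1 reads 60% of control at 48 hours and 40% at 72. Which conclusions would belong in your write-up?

ABCB1 responds to cellular stress, so the transfection lipid or the introduction of short double-stranded RNA could conceivably shift its expression. The comparison, however, is with control siRNA delivered by the same reagent and harvested at the same times. Effects of the procedure are present in both arms. To create this result, they would have to differ about 2.5-fold between matched wells by 72 hours, and nothing described suggests that.

A sequence-specific off-target effect would not be shared by the control. It remains possible with one siRNA, but is the less likely explanation. HCT116 cells carry a stabilising β-catenin mutation, the ABCB1 promoter contains TCF-binding sites, and the intended transcript is reduced by 80%. The progressive decline also fits the time needed for existing β-catenin protein and ABCB1 mRNA to turn over. A second siRNA would strengthen the attribution.

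Normalisation could mislead if knockdown changed glucose-6-phosphate dehydrogenase expression. The reference would have to rise about 2.5-fold, roughly 1.3 cycles, to account for the later reading. Its steady signal from a fixed RNA input argues against this, and the calibrator series accounts for amplification efficiency and differences between runs.

The write-up should therefore conclude that the siRNA reduced β-catenin mRNA by 80%, and that ABCB1 mRNA fell by 40% at 48 hours and 60% at 72 hours relative to control siRNA. This supports the conclusion that ABCB1 transcript levels in HCT116 cells depend at least partly on β-catenin. The remaining expression does not establish a β-catenin-independent component, because knockdown was incomplete. The result is consistent with regulation through β-catenin/TCF, while direct promoter action, P-glycoprotein abundance and drug resistance lie beyond what was measured.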